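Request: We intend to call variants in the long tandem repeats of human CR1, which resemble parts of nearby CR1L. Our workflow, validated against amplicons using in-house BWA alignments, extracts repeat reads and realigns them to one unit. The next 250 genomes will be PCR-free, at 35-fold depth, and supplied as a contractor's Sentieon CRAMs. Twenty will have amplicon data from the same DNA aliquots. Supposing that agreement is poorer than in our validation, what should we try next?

Reply from the bioinformatics core: Library amplification errors would be many people's first guess, but your libraries are PCR-free. We would look at the stage that hands material to your workflow, because it has changed since validation. Where one stage allocates ambiguous items and the next examines only one allocation, adjusting the second cannot retrieve what it was never given. Tightening it to reject intruders also tends to discard weak, genuine signals.

For you, the contractor's genome alignment does the allocating, between the CR1 repeats and similar sequence such as CR1L. Reads wrongly brought in would produce calls that the amplicons lack, and reads sent away could produce misses. You might then raise the calling threshold and sacrifice real variants. This dependence is established for LPA KIV-2, while for CR1 it needs testing.

Try repeating the genome alignment first. Its effects persist through single-unit realignment, and Sentieon's equivalence to BWA-MEM does not guarantee that your accuracy carries over. For the twenty samples, decode the entire CRAMs with the contractor's reference, group by read name and convert to paired FASTQ. Map all reads to the whole genome with your validated BWA version, options and reference, then extract and call with nothing else changed. If the initial alignment is responsible, agreement with the amplicons should recover. Unless the two routes give matching calls, remap all 250 before extraction.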